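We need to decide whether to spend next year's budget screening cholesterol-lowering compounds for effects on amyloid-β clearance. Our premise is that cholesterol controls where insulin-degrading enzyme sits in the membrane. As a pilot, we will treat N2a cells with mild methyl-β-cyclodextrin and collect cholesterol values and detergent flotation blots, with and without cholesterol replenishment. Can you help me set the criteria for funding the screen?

First make sure the pilot can support your premise. In N2a cells, this enzyme can lose buoyancy while bulk cholesterol looks the same and phosphatidylcholine and sphingolipids make up less of the total lipid. Replenishing cholesterol still reverses the change, whose cause is not established. A flat assay could therefore end a good project, and a convincing rescue could fund the wrong one.

Reports from different labs are mixed, so base the budget on your own cells. In three or more independent experiments, compare vehicle, treatment, replenishment and an equal recovery period without cholesterol. Run every gradient, and quantify all three lipids per milligram of protein.

If nothing changes, examine surface cholesterol before trying more cyclodextrin. If the enzyme shifts, cholesterol is the only lipid lost, and replenishment restores both while recovery fails to, your premise has enough support to proceed.

For any other shift, hold the money and reduce cholesterol synthesis genetically. Fund the screen if that lowers cholesterol and moves the enzyme while the other lipids stay level.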